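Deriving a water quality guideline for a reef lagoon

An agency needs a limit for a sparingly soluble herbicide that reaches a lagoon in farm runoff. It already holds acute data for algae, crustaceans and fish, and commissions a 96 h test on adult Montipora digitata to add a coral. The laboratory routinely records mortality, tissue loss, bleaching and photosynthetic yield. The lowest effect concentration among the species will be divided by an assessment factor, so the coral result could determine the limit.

Most analysts would first dissolve the herbicide in dimethylformamide (DMF), stay within the conventional 100 µL/L, and accept a normal solvent control as reassurance. However, the routine endpoints can remain unmoved at roughly fifteen times that level, whereas doses below it can provoke ejection of the digestive mesenterial filaments. The guideline could thus rest on corals already under stress. Whether this shifts the herbicide's toxicity is unknown, so it cannot be corrected afterwards.

The remedy is to dilute from saturated seawater. Excess herbicide is stirred in seawater, in glass, at test temperature for at least 48 h. After an hour or more of settling, the particle-free central 80% is withdrawn. Solutions are replaced at 48 h and analysed fresh and aged. When recovery, 100 × measured/nominal, lies outside 80–120%, mean measured concentrations are used. The lower of the bleaching EC50 and the LC50 goes forward to the guideline.

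Unavoidable DMF should be held equal across treatments, at about 6 µL/L or less. That target rests on thin evidence, so the laboratory must compare filament ejection between solvent and seawater controls.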